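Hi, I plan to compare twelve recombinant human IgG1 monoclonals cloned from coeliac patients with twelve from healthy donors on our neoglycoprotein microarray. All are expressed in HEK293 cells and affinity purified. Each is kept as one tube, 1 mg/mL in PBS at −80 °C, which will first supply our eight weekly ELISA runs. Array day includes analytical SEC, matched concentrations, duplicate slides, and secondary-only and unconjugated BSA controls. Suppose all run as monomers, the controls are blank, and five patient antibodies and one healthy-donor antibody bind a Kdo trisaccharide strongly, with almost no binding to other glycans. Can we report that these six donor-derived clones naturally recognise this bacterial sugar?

A bright spot shows that material recognised by the anti-human secondary has stayed on that conjugate through washing. The blank controls exclude binding by the secondary alone or to unmodified BSA. The other neoglycoproteins argue against linker recognition, provided they share the same chemistry. Aggregates could supply spurious avidity, but the monomeric SEC profiles make that unlikely, and eighteen negative antibodies argue against a general Fc interaction or a contaminant common to the expression system.

Charge is harder to dismiss. A Kdo trisaccharide carries three carboxylates, so many copies on BSA make a strongly anionic surface that could retain an antibody with a positive patch. The lack of binding elsewhere answers this only if the array includes comparably charged glycans.

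The word "naturally" also requires that the protein tested behaves like the protein originally expressed. With a single tube supplying eight weekly ELISAs, each antibody will have been thawed about nine times by array day. PBS can acidify by several pH units on freezing as disodium phosphate crystallises, and proteins are also concentrated and exposed to ice surfaces. These stresses can alter an antibody's conformation and binding while leaving it monomeric, which SEC would miss. Damage would more typically produce broad stickiness, so the narrow pattern favours real recognition, but a modest change might show only on the most charged spot. The negative clones do not settle this because susceptibility depends on sequence, and duplicate slides would reproduce the same artefact.

The result would therefore show that these six preparations bind the conjugate, with a real risk that storage or charge accounts for some of the binding. An aliquot of each antibody should be set aside now, preferably never frozen, and run beside the working stock on an array that includes a similarly charged glycan such as trisialic acid. If selective Kdo binding persists in the reserved material, it can reasonably be reported as intrinsic to those clones.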